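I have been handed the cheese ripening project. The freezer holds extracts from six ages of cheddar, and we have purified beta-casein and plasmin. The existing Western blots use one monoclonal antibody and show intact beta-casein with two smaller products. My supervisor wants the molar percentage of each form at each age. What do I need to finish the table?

Dividing each band by the lane total would assume equal signal per molecule. I can't assume that, because even denatured fragments carrying the whole epitope can blot very differently from their parent. The evidence for this is narrow, so I need to measure it for casein.

I'll digest purified casein with tenfold steps of plasmin, then run each digest for both Coomassie and blotting. That comparison matters most. A fragment that has the epitope and stains well but barely blots is being undercounted.

Mass spectrometry will identify the bands. Using dilutions in both linear ranges, I'll calculate each form's approximate response as r = W/(C/M), where W is blot signal, C is stain signal at the same load, and M is sequence-calculated mass.

Next I'll spike digest into denatured cheese extract to check the factors and detection limits. Each sample intensity I then gives a percentage of tracked forms, 100 × (I/r)/Σ(I/r), which I'll verify on a separate stained digest. Until then, I can only compare each band with itself across ages.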